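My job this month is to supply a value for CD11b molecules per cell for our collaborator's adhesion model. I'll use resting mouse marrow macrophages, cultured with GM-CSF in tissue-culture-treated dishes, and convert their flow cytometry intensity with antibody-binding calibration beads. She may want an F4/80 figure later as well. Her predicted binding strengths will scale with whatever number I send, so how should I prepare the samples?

A rushed estimate could build my harvest into her model. Finishing a long Accutase digestion at 37°C shifts CD11b intensity somewhat on these cells, and the beads would simply convert that shift into molecules. I'll digest for 10 minutes, all at room temperature, and gently scrape up the stragglers, which gives CD11b comparable to EDTA. F4/80 still differs moderately, so I'll check both markers on live cells against a sister dish scraped after 15 minutes of EDTA on ice. I'll send her the room-temperature estimate with the EDTA value beside it.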